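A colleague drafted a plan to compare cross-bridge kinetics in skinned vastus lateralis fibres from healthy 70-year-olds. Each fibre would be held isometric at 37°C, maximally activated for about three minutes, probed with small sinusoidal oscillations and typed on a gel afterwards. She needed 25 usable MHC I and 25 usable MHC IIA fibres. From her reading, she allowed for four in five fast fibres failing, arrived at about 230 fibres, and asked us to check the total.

The arithmetic is right, but the assumed loss is probably over ten times too high. The heat fragility of fast fibres appears to depend on end attachment and imposed length changes. Expect about 5% exclusions in either type with these precautions, used together.

1. Fix both ends with glutaraldehyde and put fresh T-clips on the fixed regions.
2. Include 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol.
3. Set sarcomeres to 2.65 µm, activate maximally at 15°C, relax and reset their length.
4. Warm in relaxing solution over 1–2 minutes, rezero force and pass through low-EGTA pre-activating solution.
5. Oscillate by only 0.05% of fibre length, excluding fibres that lose over 10% of tension or fit poorly.

The scarcer type now sets the total. Assuming 35% MHC I, she needs 25/(0.95 × 0.35), rounded up to 76 fibres, or 82 with a cautious 12% allowance.

These expectations rest on one experienced laboratory, so she should log exclusions by type and count preparation breakages separately. If exclusions clearly exceed 12%, she should inspect fixation and handling before cooling.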